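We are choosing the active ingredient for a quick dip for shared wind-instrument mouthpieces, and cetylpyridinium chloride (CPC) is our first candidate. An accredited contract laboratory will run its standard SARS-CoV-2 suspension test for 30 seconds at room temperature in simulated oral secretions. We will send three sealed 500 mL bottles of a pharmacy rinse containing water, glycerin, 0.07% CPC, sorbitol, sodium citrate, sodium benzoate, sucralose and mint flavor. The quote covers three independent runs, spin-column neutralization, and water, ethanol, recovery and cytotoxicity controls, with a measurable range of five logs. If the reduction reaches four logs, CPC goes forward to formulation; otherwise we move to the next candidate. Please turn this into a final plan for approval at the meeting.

The assay itself looks sound. Thirty seconds in simulated secretions is a fair screen for a quick dip, and five logs of range can resolve a four-log threshold. Continued killing after the contact time or damage to the indicator cells could mislead us, but the spin columns and accompanying controls address those risks. A suspension test says little about deposits inside a mouthpiece, though that question belongs to formulation.

What gives us pause is that we are deciding about CPC while testing a finished rinse. Could the other ingredients produce a false pass? There is no listed alcohol or second detergent, and humectants, sweetener and a little preservative are unlikely to deliver four logs in thirty seconds. They might help, but a pass would probably be mostly due to CPC.

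A failure would be harder to read. CPC acts through a positively charged surfactant ion, and 0.07% is only about 2 mM, some of which will bind to the simulated secretions. Benzoate and citrate can associate with that ion and favor micelles, while flavor oils may further change how much remains free. A commercial rinse presumably retains useful activity, so the effect may be small, but even a drop from 4.3 to 3.7 logs would make us discard CPC because of ingredients our dip need not contain. Testing CPC alone removes that ambiguity and makes the quoted water control a matched vehicle, without adding a test arm.

The plan for approval is to replace the rinse with three sealed 500 mL bottles of 0.07% pharmaceutical-grade CPC in purified water, or 0.35 g per bottle. The laboratory will perform its three independent 30-second runs at room temperature in simulated oral secretions, with neutralization and controls as quoted. If the reduction reaches four logs, CPC goes to formulation, and otherwise we move to the next candidate.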